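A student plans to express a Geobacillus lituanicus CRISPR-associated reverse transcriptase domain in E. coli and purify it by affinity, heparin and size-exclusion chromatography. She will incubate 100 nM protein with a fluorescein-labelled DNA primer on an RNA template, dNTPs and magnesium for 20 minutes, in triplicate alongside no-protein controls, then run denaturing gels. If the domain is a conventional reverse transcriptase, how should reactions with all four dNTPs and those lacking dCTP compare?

Let's start with what primer extension relies on. It was worked out with retroviral enzymes, which fold independently, accept a supplied DNA primer on RNA and copy it using magnesium. A CRISPR-associated domain might need a partner protein or prefer another primer, but if it is conventional, we have those properties by assumption. Geobacillus is a thermophile, so the enzyme may be slower at 37°C. Still, even a few nucleotides per minute would give clear extension in 20 minutes.

Could we be watching an E. coli contaminant instead? Primase normally makes RNA primers on DNA, so it is a poor candidate for extending our labelled primer on RNA. DNA polymerase I can copy RNA inefficiently, and the no-protein control wouldn't expose it. But after three columns, a rough contamination level of 0.1% gives us only 0.1 nM enzyme working on an unfavourable template. That might produce a faint band, but is unlikely to extend much of the primer. If activity is weak, an identically purified catalytic aspartate mutant would settle its origin.

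Now we remove dCTP. The enzyme proceeds until the template calls for C, at the first G beyond the primer. Reverse transcriptases lack proofreading, so some molecules may insert a wrong base. To erase the difference, though, they would have to make and extend a mismatch efficiently at every G, and both steps are normally much slower than correct synthesis.

So we expect all four dNTPs to give extension up to the full template length, perhaps with some pause bands. Without dCTP, we expect a shorter product ending just before the first template G, possibly with faint read-through. If that G is the first base to be copied, the primer will remain largely unextended, resembling the no-protein lane.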